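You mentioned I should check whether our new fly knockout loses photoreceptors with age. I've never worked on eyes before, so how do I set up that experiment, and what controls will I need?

Count rhabdomeres, the photoreceptors' light-sensing structures, in young and aged flies. A healthy ommatidium shows seven in cross section, so a normal count that later falls indicates degeneration.

Age flies at 25°C on a 12-hour light/dark cycle, sampling at days 1, 15 and 30. Measure brightness at the vials and check a pilot batch around day five, since some mutants deteriorate within ten days at 1,200 to 2,000 lux despite dark nights. Fix dissected retinas in 4% formaldehyde, stain with phalloidin and image by confocal. Score about 50 ommatidia in each of ten flies per group, blind, treating each fly as one replicate. Plastic sections are better for subtle damage.

Use a background-matched control of the same sex and eye colour, since white eyes are more vulnerable to light. Add a rescue or the knockout over a deficiency to confirm the gene, and dark-kept siblings to test light dependence. Practise dissecting on spare flies while the cohort ages.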